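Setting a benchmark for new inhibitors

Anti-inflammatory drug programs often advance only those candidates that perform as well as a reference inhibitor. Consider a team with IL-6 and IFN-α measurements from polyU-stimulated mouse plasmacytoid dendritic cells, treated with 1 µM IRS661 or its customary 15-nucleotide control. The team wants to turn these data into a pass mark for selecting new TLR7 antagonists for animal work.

Most analysts would adopt IRS661's inhibition relative to that control, but this could set the bar too high and reject useful candidates. Limited evidence indicates that the control can induce both cytokines unaided and enhance polyU-driven IL-6 without noticeably changing polyU-driven IFN-α. Substitute an IRS661 scramble matched in concentration, length, composition and backbone. Verify that it matches vehicle for both cytokines in medium, with transfection reagent alone and with polyU. Then set the benchmark as 1 − (IRS661/vehicle), after subtracting unstimulated vehicle, and confirm that the scramble reference agrees.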